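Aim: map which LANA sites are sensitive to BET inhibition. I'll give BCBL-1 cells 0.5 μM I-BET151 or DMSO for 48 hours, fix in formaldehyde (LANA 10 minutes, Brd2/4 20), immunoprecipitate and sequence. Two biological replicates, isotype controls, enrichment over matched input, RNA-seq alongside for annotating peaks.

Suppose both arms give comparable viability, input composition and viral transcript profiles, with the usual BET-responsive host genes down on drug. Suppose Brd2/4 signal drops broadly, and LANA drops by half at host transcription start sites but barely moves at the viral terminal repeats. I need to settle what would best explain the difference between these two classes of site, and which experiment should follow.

If I imagine reaching the wrong explanation here, my first suspect is lytic reactivation, since BET inhibition could change the viral state and redistribute LANA indirectly. But enough reactivation to halve a population-wide signal should raise lytic transcripts and probably the viral share of the input. Neither changes, and LANA stays on the viral repeats, so I can dismiss that.

What could those controls miss? Input correction doesn't reveal differences in immunoprecipitation efficiency or global scaling. However, a uniform scaling error would move both classes of site together, leaving their relative change intact. The repeats could look artificially flat if duplicate removal capped their very deep coverage, so I'd inspect counts with duplicates retained and confirm by ChIP-qPCR. I expect their stability to hold, because LANA's C-terminal domain binds specific sequences there with high affinity and needs no bromodomain to do so.

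The less visible step is the 48-hour wait. Promoters could lose LANA because their transcription or chromatin has changed, without Brd2/4 being the physical tether. To explain everything, those changes would need to extend across the affected promoters. I can use the RNA-seq to see whether LANA also falls at genes with steady expression, which would favour tethering. Some secondary contribution is plausible, but it would alter the mechanism without changing which sites are sensitive.

My best explanation is therefore two modes of binding. LANA binds the terminal repeats directly and largely independently of BET bromodomains, while its association with host start sites depends partly on Brd2/4 or the chromatin they maintain. Next I'd acutely degrade Brd2 and Brd4, ideally separately and together, and run spike-in-normalised LANA ChIP over roughly one to six hours, with a transcription inhibitor for comparison. Rapid loss from host promoters that spares the repeats and isn't reproduced by blocking transcription would support tethering, while delayed loss would point to secondary chromatin changes.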